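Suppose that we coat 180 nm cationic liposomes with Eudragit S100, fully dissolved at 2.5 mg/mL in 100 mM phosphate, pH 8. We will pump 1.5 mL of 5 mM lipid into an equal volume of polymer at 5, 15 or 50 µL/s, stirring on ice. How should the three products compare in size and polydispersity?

Precipitation of this acid-insoluble polymer is the usual fear, but the strong pH 8 buffer keeps it dissolved. More important is that particles enter over time and change sign after entry. Whenever converted and unconverted particles share a vessel, they can attract each other.

Our additions last 300, 100 and 30 seconds. Even the shortest probably lets early, negative vesicles capture late, positive ones. Expect similar sizes and polydispersities, all inflated by aggregation, which invite the false conclusion that rate is irrelevant.

Agreement among slow rates cannot establish that. Make replicate batches at 250 µL/s, which takes six seconds, and by one quick injection, always into excess polymer stirred at 1000 rpm. Continue stirring for 30 minutes on ice, and choose the rate that reproducibly gives the lowest size and polydispersity relative to uncoated vesicles. If aggregation persists, try polymer concentrations on both sides of 2.5 mg/mL, since too little causes clumping but more does not always help.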